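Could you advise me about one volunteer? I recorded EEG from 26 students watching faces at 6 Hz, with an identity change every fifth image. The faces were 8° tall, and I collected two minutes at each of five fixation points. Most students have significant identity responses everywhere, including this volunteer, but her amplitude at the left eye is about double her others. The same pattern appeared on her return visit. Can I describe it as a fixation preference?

Very likely you can, once it passes the ordinary outlier check. I would hesitate if the faces were around 3° tall, because identity responses then hover near threshold and noise can make one position look special. Yours were 8°, where both detection and amplitude have leveled off. Most of your students also respond at every position, so go ahead with the comparison using the data you have.

Start with her five summed oddball amplitudes, using the same harmonics and occipitotemporal electrodes for each. Subtract the local noise mean from each amplitude. Find the median of the five corrected values, then the median of their absolute distances from it. Multiply that second number by 1.4826 to obtain the scaled median absolute deviation. Flag the left eye if it lies more than 2.5 of these units above her median.

Do this separately for the two visits, and apply the same rule to the other students. If both of her sessions qualify, report a reproducible preference for left-eye fixation and show all five amplitudes. Mention whether you verified gaze with an eye tracker.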